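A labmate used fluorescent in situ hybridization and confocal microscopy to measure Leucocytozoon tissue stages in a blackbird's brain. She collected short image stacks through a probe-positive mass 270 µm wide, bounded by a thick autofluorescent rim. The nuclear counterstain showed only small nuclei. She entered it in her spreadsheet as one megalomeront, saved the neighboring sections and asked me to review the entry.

A vessel packed with ordinary meronts can give the same rimmed, probe-positive image as a megalomeront, even in optical sections. Her entry is therefore premature. She should immunolabel a neighboring section for smooth muscle actin, including an unstained control for autofluorescence, and examine another by H&E for lining cells, erythrocytes inside an intact rim, and side branches. Specific rim labeling combined with vascular anatomy warrants "intravascular meront cluster." Without that agreement or a giant host nucleus, the stage remains open. These criteria are provisional, so she should check them at several depths.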